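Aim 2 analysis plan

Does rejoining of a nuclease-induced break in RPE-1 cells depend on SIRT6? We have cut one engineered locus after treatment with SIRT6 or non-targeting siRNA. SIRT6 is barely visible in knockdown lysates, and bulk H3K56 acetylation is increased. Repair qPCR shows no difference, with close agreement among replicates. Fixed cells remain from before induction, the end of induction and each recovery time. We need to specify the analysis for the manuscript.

The deciding measurement will be how much SIRT6 occupies the break over time. Lysates can overstate local depletion because a single lesion may recruit enough enzyme from a very small pool. Close replicates cannot exclude this, since each could retain the same pool.

Using every stored time point, we will perform ChIP for SIRT6, H3K56ac, H3 and IgG, with the same antibodies in both arms. Amplicons will lie next to the cut and at a remote locus. Uncut samples will define baseline binding, and we will verify similar cutting.

With signals in percent input, residual occupancy = (knockdown SIRT6 − knockdown IgG) / (control SIRT6 − control IgG). We will omit the ratio when control signal is close to background.

No universal cutoff is established, and ChIP is semiquantitative, so we will check occupancy against local H3K56ac/H3. Near-background binding with persistently high acetylation will support dispensability. Reduced or postponed recruitment, especially with declining acetylation, will leave the question open, without proving that the remaining SIRT6 drove repair. In that event we will repeat the full time course using a degron.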